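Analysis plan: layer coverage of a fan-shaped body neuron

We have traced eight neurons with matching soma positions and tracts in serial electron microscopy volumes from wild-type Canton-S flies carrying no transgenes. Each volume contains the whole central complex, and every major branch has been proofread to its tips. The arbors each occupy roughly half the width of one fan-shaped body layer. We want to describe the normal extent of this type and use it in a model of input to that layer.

We will take the traced arbors as the normal extent. For each cell, we will divide arbor width by layer width along the same axis and locate both edges against the neuropil boundaries. We will report the individual fractions, their median and range, and the numbers of cells and animals. The model will use the measured coverage, with the observed range representing variation among cells.

A recurring partial arbor needs further validation when every example comes from one genetic driver line. A driver may alter the growth of the cells it labels, and additional brains would then repeat the same error. In that situation, we would check whether known types were also shortened in the line and confirm the target's shape from an independent source.

These flies carry no transgenes, so no driver could have affected their neurons. The volumes also contain the whole layer, and the branches have been followed to their ends. Many neurons normally occupy only part of a layer. We will therefore proceed without driver controls or an alternative full-width model.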